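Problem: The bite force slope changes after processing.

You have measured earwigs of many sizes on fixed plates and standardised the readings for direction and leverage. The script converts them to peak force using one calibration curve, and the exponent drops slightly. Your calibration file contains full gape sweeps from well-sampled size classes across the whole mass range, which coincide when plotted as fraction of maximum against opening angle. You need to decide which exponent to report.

Solution: Report the corrected exponent and keep the single curve.

A common curve is misleading when the strongest opening angle varies with body size. Small animals can then be close to their optimum despite a wide gape, and the correction may send the slope in the wrong direction. Your sweeps coincide across sizes, so these earwigs share both an optimum and a curve shape. Separate fits would mainly add noise.

Finish the analysis as usual. Read the fraction of maximum, f, from the curve at each bite's opening angle. Divide the standardised force by f, regress the logarithm of the result on log mass, and give the slope with its confidence interval.

The drop has a simple explanation. The exponent changes by minus the slope of log f against log mass. If fixed plates push smaller earwigs further beyond the common optimum, their readings are raised more, and the line flattens. To check the script's arithmetic, calculate that slope and confirm that it equals the decrease you saw.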